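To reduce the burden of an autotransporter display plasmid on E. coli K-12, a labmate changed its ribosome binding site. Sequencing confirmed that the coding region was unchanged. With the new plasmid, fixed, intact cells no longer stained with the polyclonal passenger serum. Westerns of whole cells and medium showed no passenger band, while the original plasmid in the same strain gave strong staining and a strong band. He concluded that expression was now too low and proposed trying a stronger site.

His conclusion is sound. Loss of staining deserves suspicion when a passenger carries a substitution and still gives a normal Western band. In that situation the protein may be on the surface in a conformation that the serum cannot recognize, and export must be tested independently of those epitopes.

Here the amino acid sequence is unchanged, and the band has disappeared along with the fluorescence. Epitopes hidden by folding would be uncovered in a denatured sample, so they cannot explain the blank lane. There is simply too little protein to detect, as one might expect from weakened translation.

He should confirm equal loading and transfer with a total protein stain, then record the construct as having no detectable expression. He can go on to try a site of intermediate strength, repeating the blot and staining beside the original plasmid and empty vector. Protease shaving would add nothing, because there is no band whose loss he could follow.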